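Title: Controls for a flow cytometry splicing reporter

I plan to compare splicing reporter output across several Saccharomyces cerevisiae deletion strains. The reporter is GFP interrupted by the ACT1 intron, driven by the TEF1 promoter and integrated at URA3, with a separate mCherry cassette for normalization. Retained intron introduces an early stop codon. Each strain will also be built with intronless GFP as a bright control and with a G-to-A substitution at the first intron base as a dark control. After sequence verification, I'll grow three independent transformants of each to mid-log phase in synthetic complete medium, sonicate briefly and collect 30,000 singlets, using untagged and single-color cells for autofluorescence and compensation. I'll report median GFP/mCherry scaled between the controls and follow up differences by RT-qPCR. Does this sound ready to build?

We can test this design by following a transcript from the TEF1 promoter to the detector. If it is spliced, it leaves the nucleus and makes GFP. If it escapes with its intron, a ribosome meets the early stop and the message is likely destroyed. A deletion that weakens this surveillance could let unspliced RNA accumulate, but the stop codon remains, so that RNA should still make no fluorescent protein.

Now give the transcript an A at the first intron position. It can still recruit the spliceosome and may even undergo the first chemical step, but exon joining is strongly blocked. That distinction could matter if we wanted a pure unspliced RNA standard. Here we only need darkness, and a stalled intermediate supplies it. Any residual signal is measured in each background anyway.

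What about the cell carrying it? A slowly growing deletion strain dilutes its proteins less and gives them longer to mature, which can shift GFP relative to mCherry without any splicing change. However, the intronless control shares that strain's growth, promoter and fluorophores, so scaling within each strain should largely cancel the shift. The intron can itself affect expression or export, which makes the scale a measure of reporter output rather than an exact percentage spliced. That is what we are reporting, and RT-qPCR will help separate the explanations.

The cell then leaves its flask, gets sonicated and waits in a tube. Stress can alter splicing within minutes, but the fluorescent proteins accumulated over hours and turn over slowly, so we still read its history of mid-log growth. The efficient ACT1 intron may conceal mild defects, although this only limits how far we can generalize an unchanged result to other introns.

None of these risks seems likely to distort the intended comparison, and I am fairly confident the design is ready. The matched controls cover the main strain effects, and the signal should survive ordinary handling. We should go ahead and build it as planned.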